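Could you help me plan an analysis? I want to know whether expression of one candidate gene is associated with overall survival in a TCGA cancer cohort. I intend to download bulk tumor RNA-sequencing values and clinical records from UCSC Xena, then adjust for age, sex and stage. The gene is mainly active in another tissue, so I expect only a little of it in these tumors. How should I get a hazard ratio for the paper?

Plan on two downloads. Standard pipelines can rank the same patients so differently for a weak gene that one gives a null survival result and the other a narrowly significant one. A single download hides that dependence. This procedure is workable, though it has not been shown to beat alternatives.

1. Get Xena's GDC STAR values, in log2(TPM + 1), and legacy RSEM values, in log2(normalized count + 1). Do not log either again.
2. Write down which is primary before examining outcomes.
3. Match primary tumors by patient, keeping those with both values and complete clinical data.
4. Calculate the Spearman correlation and the fraction of patients who switch sides of the median.
5. Within those patients, scale each source to mean 0 and standard deviation 1.
6. Fit a Cox model to each, with identical patients, covariates and stratification.
7. Report both hazard ratios per standard deviation, their 95% confidence intervals and the agreement statistics, naming each pipeline.

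Why would they disagree? With few reads, differences in annotation and read assignment might rival biological variation, but that explanation is untested. One pipeline might instead count unspliced or neighboring-gene reads at a particular locus. Legacy identifiers also leave room for different specimens from one patient. The problem is known for LHFPL5 in lung adenocarcinoma and clear cell kidney cancer, and whether it is typical of weak genes is unsettled. The steps are the same whatever the cause, and they will not tell you which source is more accurate.

If the standardized values are nearly identical, one hazard ratio and a sensitivity statement will do. Otherwise, give both, and call matching conclusions robust to the processing tested. Significance in just one source does not show that the estimates differ statistically. In that event, keep your primary estimate and describe the finding as sensitive to the expression source.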